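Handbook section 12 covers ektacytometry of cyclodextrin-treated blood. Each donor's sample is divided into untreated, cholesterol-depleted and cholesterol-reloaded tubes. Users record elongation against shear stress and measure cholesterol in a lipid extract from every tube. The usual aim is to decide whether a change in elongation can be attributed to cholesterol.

1. Work with fresh blood, because cold storage erases the small membrane domains you will be checking.
2. Confirm that reloading reaches baseline cholesterol without overshoot. Continue even if it does, since cells with normal content can still lack their cholesterol-enriched rim domains and deform poorly.
3. Spin the cholesterol probe mCherry-D4, in medium containing 1 mg/mL albumin, at 20,000 g for 10 minutes. Aggregates could be mistaken for domains.
4. Incubate live cells from each tube with 0.55 µM probe for 25 minutes at 20 °C, then rinse. Avoid filipin, which distorts them.
5. Image confocally after four minutes of attachment to poly-L-lysine and four of spreading. Hold timing and temperature constant, as both alter domains.
6. Record each domain as peripheral or central. This matters most, because central domains can return alone.
7. Sign off only when content, domains per face and peripheral share lie within limits preset from untreated replicates. No validated threshold exists.
8. Otherwise, log incomplete repletion and leave the attribution open. Whether rim domains control deformability is unproven.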